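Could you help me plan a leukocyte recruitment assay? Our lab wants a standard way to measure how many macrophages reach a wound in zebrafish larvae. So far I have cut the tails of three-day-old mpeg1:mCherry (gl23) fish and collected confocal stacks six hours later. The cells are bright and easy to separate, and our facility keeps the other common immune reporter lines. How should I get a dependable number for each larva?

The gl23 reporter labels some neutrophils as well as macrophages, so a red cell count runs high however clear the images are. With mpx:GFP (i114) alongside it, expect roughly one labeled cell in seven to carry both colors at a six-hour tail wound. That can inflate your macrophage number by about a third.

Cross those two lines and select larvae carrying both. Take two-channel stacks through the whole tail, using single-transgenic siblings to set thresholds and check bleed-through. From the end of the caudal vascular loop to the wound, score cells slice by slice as red-only (R), green-only (G) or double-positive (D). For D, both colors must evenly fill one outline. Red cells with green inclusions stay in R.

Report R as macrophages and G + D as neutrophils, and record D/(R + G + D) for every group. Avoid a fixed correction, because the overlap is only around 2% with mpx:mCherry and mpeg1:GFP, and it also varies with the injury. These estimates rest on limited evidence, so rely on your own measured fraction.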